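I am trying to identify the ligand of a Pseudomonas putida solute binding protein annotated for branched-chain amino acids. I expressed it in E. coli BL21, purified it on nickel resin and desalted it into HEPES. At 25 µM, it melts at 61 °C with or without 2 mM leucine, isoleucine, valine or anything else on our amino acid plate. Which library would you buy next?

Hold off on buying one. Your protein may have retained an amino acid from E. coli. Despite what equilibrium reasoning suggests, this can hide a true ligand even at 2 mM, and exhaustive dialysis can uncover a shift near 10 °C. Dialyse against four successive buffer changes with vigorous stirring, since rebinding makes removal slow. Then repeat the same plate at the same concentrations. Nobody knows how often this explains a flat screen, so the retest is your check. If it fails, refold from 6 M guanidine hydrochloride and rescreen before widening the search.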